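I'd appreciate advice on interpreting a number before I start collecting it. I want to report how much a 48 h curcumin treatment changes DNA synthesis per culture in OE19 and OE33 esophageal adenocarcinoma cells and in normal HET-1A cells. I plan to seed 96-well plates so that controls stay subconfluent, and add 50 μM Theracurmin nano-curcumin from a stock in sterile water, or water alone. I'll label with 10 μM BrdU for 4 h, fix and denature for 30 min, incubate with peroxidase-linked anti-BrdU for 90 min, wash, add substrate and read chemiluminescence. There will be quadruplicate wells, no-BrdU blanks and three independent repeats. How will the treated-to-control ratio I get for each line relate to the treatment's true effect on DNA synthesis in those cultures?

Let's imagine we finish with clean blanks and healthy controls, yet the ratio is wrong. We need something that separates the light we read from the BrdU incorporated, and that treats the two groups differently.

We might start with curcumin itself, since it absorbs blue light and could dim the chemiluminescence. A no-BrdU blank has too little signal to reveal that. But to fake a sizeable inhibition, plenty of pigment would have to remain at the reading. We remove the medium, fix and denature, incubate in antibody and wash before adding substrate, so the residue should be small.

Next, we could lose treated cells during those changes of liquid. That would exaggerate inhibition if the lost cells held a substantial share of the label. However, cells dying and detaching after 48 h of treatment are generally making little DNA, so we would expect to lose a much smaller share of signal than of cells. Having fewer cells at labelling is part of the effect we want, because our quantity is synthesis per culture.

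We could also wonder whether the nanoparticles fail to deliver curcumin to one line. The formulation disperses a poorly soluble compound, and the curcumin released can cross membranes without any special particle uptake, so outright failure is unlikely. Even if uptake differs, we still measure what this treatment did to that line. It would matter only if we claimed that an unresponsive line was intrinsically resistant to curcumin.

So we can expect each blank-subtracted ratio to track the true effect reasonably well, with subconfluent controls avoiding a depressed denominator. A ratio of 0.4 means roughly 60% less DNA synthesis per culture during the 4 h pulse. It combines changes in cell number, S-phase fraction and replication rate, so we should report it as BrdU incorporation per well relative to control, and go ahead as planned.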